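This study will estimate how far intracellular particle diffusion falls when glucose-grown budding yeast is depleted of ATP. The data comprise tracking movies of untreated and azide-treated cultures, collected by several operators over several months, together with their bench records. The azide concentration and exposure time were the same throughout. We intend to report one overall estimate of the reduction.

Before pooling, we will classify each sample as dosed directly or dosed in glucose medium after a sugar-free wash. Direct dosing can roughly double the slowing, perhaps through greater cytosolic acidification, so an overall average would partly reflect how often each procedure was used.

We will report 1 − K(treated)/K(untreated) separately by procedure, where K is the effective diffusion coefficient, and set aside samples with unknown handling. Because evidence for the gap covers few particles, we will run both procedures together, measuring mobility, ATP, pH and volume. Future samples will follow one procedure.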